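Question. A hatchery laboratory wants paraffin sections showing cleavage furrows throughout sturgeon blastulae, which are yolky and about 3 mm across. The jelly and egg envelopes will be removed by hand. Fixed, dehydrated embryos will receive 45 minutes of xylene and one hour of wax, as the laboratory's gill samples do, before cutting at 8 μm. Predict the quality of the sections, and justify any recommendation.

Model answer. The tough envelopes might be expected to block reagents, but they will have been removed. The weakness is that a schedule for thin, open tissue is being transferred to a solid, closely packed mass. Such a mass probably trades liquids slowly, so its core may reach embedding still holding something with which the medium cannot mix.

Here that would be alcohol held in yolk, excluding paraffin. The likely result is a usable rim around a soft or missing centre. Deep furrows would be lost, and cleavage could be judged less complete than it is.

The recommendation comes from early Xenopus embryos, where one laboratory finds that overnight xylene improves cutting. Yolk thus argues for longer clearing, against the usual warning about brittleness. Neither the mechanism nor the transfer to sturgeon is established, so one spare batch should be divided. After absolute ethanol and isopropanol, clear one portion for 45 minutes and the other for 12–16 hours. Infiltrate both for an hour at 65°C, and compare the proportion of intact sections from each embryo. If brief clearing is the limitation, the overnight portion should keep more of its central yolk, and that schedule should be adopted.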